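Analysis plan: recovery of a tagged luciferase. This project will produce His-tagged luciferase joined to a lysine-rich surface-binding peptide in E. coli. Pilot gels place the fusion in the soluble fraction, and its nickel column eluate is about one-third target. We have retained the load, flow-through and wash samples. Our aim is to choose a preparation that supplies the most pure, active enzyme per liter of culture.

Standard practice removes nucleic acids and loads promptly, but soluble cationic fusions may still escape capture, possibly because their tags are inaccessible. We will therefore split one unclarified lysate, processing half immediately and gently mixing half with 0.2% sarkosyl for 15–18 hours at room temperature before centrifugation. The treated half's elution buffer will also contain 0.2% sarkosyl. We will assess flow-through and wash losses by Western blot and calculate yield as eluted protein multiplied by fractional purity. We expect better capture with folding preserved, but few scaffolds have been tested, so we will compare specific activity after dialysis.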